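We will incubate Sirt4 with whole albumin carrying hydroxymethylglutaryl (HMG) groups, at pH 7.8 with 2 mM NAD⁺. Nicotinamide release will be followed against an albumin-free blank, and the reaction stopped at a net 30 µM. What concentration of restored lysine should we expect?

Reviewer's comment: The yield here is inferred from something consumed along the way. Such accounting runs high whenever the material has a second exit. Rehydration scored as drink minus urine, for instance, credits the body with water that left in stool.

NAD⁺ also has a second exit, hydrolysis, so promising 30 µM lysine may overstate your yield. HMG peptide, although a good substrate, stimulates Sirt4 to hydrolyse NAD⁺ without deacylation. Only about 40% of the nicotinamide represents product, against nearly all with acetyl peptide. Omitting the substrate removes that stimulus, so your blank would miss it.

Similar behaviour would give you about 12 µM, but for a whole protein that is only a suspicion. Please measure lysine deacylation by calibrated LC-MS in starting and final samples, divide by net nicotinamide over that interval, and base your yields on this fraction.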